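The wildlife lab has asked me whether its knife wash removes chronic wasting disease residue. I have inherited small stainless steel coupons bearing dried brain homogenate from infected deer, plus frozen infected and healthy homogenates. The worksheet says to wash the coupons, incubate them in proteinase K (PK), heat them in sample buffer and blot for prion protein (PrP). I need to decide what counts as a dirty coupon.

My instinct is to look for the core that runs 6–8 kDa below undigested PrP. But protein digested while dried onto steel can survive as weaker bands at its original positions, so that rule could pass a contaminated knife.

I therefore need healthy-deer coupons, dried and washed identically. I will run both coupon types and both liquid homogenates with and without PK, using a core antibody that recognizes deer PrP. Both coupon types must give clear signal undigested. PK must erase the healthy samples and produce the usual shift in infected liquid. If healthy coupons retain signal, I will titrate PK until they clear, since that is my evidence that sticking to metal does not itself protect normal PrP.

With those controls satisfied, I will count PrP persisting on infected coupons at either height, comparing the knife wash with water and sodium hydroxide.

The unshifted pattern rests on one mouse-adapted strain on 316L beads. Deer material may shift, so I will examine water-treated coupons first. Even a blank lane cannot establish loss of infectivity without a bioassay.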